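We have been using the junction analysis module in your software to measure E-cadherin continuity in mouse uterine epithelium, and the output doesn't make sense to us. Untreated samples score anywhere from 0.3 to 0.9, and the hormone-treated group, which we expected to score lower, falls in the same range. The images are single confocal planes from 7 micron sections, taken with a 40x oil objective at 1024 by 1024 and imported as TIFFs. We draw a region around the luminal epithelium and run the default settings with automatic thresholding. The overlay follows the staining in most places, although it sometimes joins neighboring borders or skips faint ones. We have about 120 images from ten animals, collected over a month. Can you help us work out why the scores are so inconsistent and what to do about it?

The likeliest cause is that single planes and automatic thresholding are creating artificial gaps. Borders leaving the focal plane look broken, and the threshold shifts with each image's content. The skipped and merged borders show that segmentation contributes, so these scores can't yet rule out a hormone effect.

First, plot the untreated scores by animal and imaging date, and compare the five highest and lowest overlays. Scatter within animals suggests section angle or segmentation, while clustering by date suggests staining or microscope drift. Consistent differences between animals could reflect estrous stage, if they were cycling.

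For the existing images, exclude oblique or folded epithelium while blinded, subtract background, and tune one threshold per staining batch on controls. Check it against about ten hand-traced images before rerunning everything. Average to one value per animal, since your sample size is ten.

If the scatter persists, restain one balanced batch and collect stacks at 0.5 micron steps and about 0.1 micron pixels, with fixed settings and no saturation. Project the same 2 microns or so each time, because deeper projections merge neighboring borders. Also measure junctional relative to cytoplasmic intensity, as hormones can redistribute E-cadherin without breaking its continuity.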